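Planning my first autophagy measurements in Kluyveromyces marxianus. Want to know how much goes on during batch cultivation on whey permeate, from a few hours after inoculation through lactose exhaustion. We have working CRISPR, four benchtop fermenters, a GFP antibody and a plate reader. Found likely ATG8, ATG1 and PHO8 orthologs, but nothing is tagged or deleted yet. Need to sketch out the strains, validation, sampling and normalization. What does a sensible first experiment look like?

Start with GFP-Atg8 cleavage blots. Tag ATG8 at its N terminus under its own promoter, then delete ATG1 in that strain. Use homology arms of 500 to 1,000 bases, since this yeast favors end joining. In flasks, confirm that four hours of nitrogen starvation releases free GFP only when ATG1 is present.

Run three reporter fermenters and one deletion control, holding pH and oxygen steady. Sample every two hours from hour three, hourly around lactose exhaustion, and twice afterward. Collect two OD units straight into cold 10% TCA. Track lactose, ethanol and ammonium, because permeate can run out of nitrogen first.

Report free GFP over total GFP, with one starved reference on every blot. This ratio reflects accumulated delivery, which division dilutes, so slowing growth can itself raise it. Plot growth rate alongside it, and treat a weak signal during rapid growth as inconclusive. Build a Pho8Δ60 equivalent later if you need throughput, but expect the same dilution.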